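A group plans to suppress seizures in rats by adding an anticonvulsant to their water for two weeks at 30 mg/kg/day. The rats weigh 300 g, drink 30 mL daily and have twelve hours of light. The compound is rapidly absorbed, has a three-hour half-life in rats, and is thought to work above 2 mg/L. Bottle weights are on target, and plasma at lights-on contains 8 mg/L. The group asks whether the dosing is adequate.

Start with what the bottle records. A rat of weight W drinking a daily volume V at concentration c receives cV ÷ W. The required concentration is therefore 30 × 0.3 ÷ 30 = 0.3 mg/mL. Because V adds all the drinks together, it says nothing about their timing.

Plasma does depend on timing. Each drink adds some drug, and with first-order elimination that contribution halves every half-life, h. The level at any moment is the sum of what remains from earlier drinks. Rats drink mainly in darkness, so additions nearly stop at lights-on. Every contribution then shrinks by the same factor, giving

C(t) = C(0) × 0.5^(t ÷ h).

Setting C(t) equal to the lowest useful level, M, gives the duration of cover:

t = h × log₂(C(0) ÷ M).

First, insert the values. Cover lasts 3 × log₂(8 ÷ 2) = 6 hours, and by lights-off only 0.5 mg/L remains. About half the light phase may be uncovered despite perfect daily intake.

Second, see what could change this. Doubling the dose buys just one half-life. Covering twelve hours would take four times the morning level, with the attendant risk of toxicity. Starting days earlier adds almost nothing, because under 1% of a drink's contribution survives 24 hours.

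Third, choose with the veterinarian a more slowly cleared drug or a steady route, such as a pump.

Fourth, test the choice, since this model ignores daytime sips and lingering tissue effects. Sample both sexes at the ends of the dark and light phases, early and late in treatment.

Finally, examine tissues for injury and run the behavioral measures in treated, healthy rats. Troughs do not rule out harm. In mice, meloxicam in water at 20 mg/kg/day falls below estimated therapeutic levels by day, yet can damage the gut within five days.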